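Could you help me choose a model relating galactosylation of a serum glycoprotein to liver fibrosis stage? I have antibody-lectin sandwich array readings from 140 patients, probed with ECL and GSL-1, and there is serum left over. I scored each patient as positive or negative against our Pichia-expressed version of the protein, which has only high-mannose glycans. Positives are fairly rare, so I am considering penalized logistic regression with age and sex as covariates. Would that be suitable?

First rebuild the negative control from the serum protein itself, because every outcome in your regression depends on it. ECL and GSL-1 can bind high-mannose yeast protein even more strongly than a galactosylated form. Your cutoff may therefore be making positives rare, which penalization cannot repair.

1. Digest aliquots with β1-4-galactosidase for ECL, and with α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Run mock digests and verify removal independently.
2. Confirm equal capture with an antibody probe, and use an input where signal still rises with concentration.
3. Compare the digested and Pichia wells with buffer-only spots, and investigate anything well above them. The evidence for yeast binding is limited and varies between labs, so you need your own check.
4. Set each lectin's cutoff at the mean of replicate digested wells plus three standard deviations. Require positives to exceed it and lose signal on digestion.
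5. Probe all sera with microvirin for high-mannose glycans. Where it binds, leave galactose unassigned until galactosidase sensitivity or mass spectrometry supports it.

Then recount the positives and decide whether you still need penalization.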